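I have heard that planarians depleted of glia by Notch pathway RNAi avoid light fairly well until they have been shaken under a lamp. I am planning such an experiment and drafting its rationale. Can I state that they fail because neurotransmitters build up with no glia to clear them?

No, that is only a candidate mechanism. You can say outright that rested knockdowns are nearly normal, and that 20 minutes of shaking under direct light delays or prevents their arrival at the dark side while controls are unaffected. Glial loss is the leading explanation, with room for Notch effects in other tissues. Even granting a glial cause, chronically damaged neurons could give the same pattern as poor clearance. Compare both groups before and after the challenge, and write that the defect "likely reflects glial loss, perhaps through impaired neurotransmitter clearance."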